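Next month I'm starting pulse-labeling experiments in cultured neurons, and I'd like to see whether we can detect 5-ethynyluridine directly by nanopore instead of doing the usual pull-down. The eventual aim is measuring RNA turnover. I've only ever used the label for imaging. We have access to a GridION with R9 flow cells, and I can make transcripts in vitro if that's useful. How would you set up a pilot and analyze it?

I'd start in vitro, since sparse EU may be hard to detect in single reads. Transcribe a few polyadenylated 1 to 2 kb templates with EUTP replacing 0, 2, 10 and 100% of UTP, using identifying sequence tags so you can pool them. Check that you can get RNA002 kits, which R9 requires.

Align the signal with nanopolish eventalign, then train a per-read classifier on current and dwell time around U. Test on held-out templates, setting the false-positive rate with unlabeled reads.

If the low-percentage reads separate, try neurons with 0.5 mM EU for 2 and 24 hours, plus unlabeled controls, checking toxicity and confirming incorporation by click imaging. Estimate turnover from each gene's labeled fraction, validating against pull-down. If only heavy substitution is detectable, use pull-down or SLAM-seq.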